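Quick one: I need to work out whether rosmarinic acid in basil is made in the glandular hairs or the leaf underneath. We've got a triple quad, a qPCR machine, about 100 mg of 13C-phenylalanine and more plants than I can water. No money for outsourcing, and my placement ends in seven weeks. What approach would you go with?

I'd separate the glands from the leaf and feed each your labeled phenylalanine. That tests which can make rosmarinic acid, whereas content only shows where it ends up.

Shake young leaves with glass beads in cold buffer containing sorbitol and ascorbate, pass through roughly 100 µm mesh, and collect the gland heads on 40 µm. For the leaf fraction, gently brush separate leaves and check gland removal under a microscope. Include intact discs as a positive control and boiled tissue as a blank.

Start with 0.5 mM label plus sucrose, sampling four replicates at 0, 2, 6 and 12 hours. At 1 mL each, that uses under 10 mg. Extract in 80% methanol and monitor 359 to 161 in negative mode, plus 365 to 167 for ring-13C6 or 368 to 170 for 13C9. Compare amounts of labeled product per leaf, using gland counts to scale.

Isolated glands can lose activity or contents, so trust a negative only if they keep their unlabeled rosmarinic acid and label something else, such as eugenol. Back it up with qPCR for rosmarinic acid synthase, with a gland marker such as eugenol synthase to check purity.

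Allow two weeks for separation, three for feeding and qPCR, and two for repeats. If the glands fail either check, compare brushed and intact discs instead, or feed whole leaves through the petiole and collect the glands only at harvest. Transport is then possible, so see which fraction labels first, and measure labeled phenylalanine in both to check delivery.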